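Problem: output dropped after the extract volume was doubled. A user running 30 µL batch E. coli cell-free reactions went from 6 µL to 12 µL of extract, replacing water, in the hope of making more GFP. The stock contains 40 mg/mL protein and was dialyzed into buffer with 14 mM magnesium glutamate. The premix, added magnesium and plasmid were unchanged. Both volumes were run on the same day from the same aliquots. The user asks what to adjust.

First work out the final extract concentration. When it lies well above the usual 10–20 mg/mL, the reaction needs more nucleoside triphosphates (NTPs), and doubling or tripling them can recover yield that magnesium alone cannot. Here, 12 µL of a 40 mg/mL stock in 30 µL gives 16 mg/mL. That is an ordinary reaction, so leave the NTPs as they are. Raising them could inhibit it. Proceed with a routine magnesium adjustment.

1. Calculate the carryover. The extract used to supply 2.8 mM magnesium and now supplies 5.6 mM. The extra 2.8 mM may have pushed the reaction past its optimum.
2. Prepare a master mix with the larger extract volume, the normal NTP and energy components, and no added magnesium. Keep it on ice and leave room for the magnesium stock.
3. Center a series on the old added magnesium minus 2.8 mM. Test that value and points 2 and 4 mM to either side, as far as the recipe allows. Make up the volume with water.
4. Prepare three tubes per point. Include the original 6 µL recipe as a positive control, and a blank without DNA for each extract volume.
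5. Incubate all tubes for the usual time at the usual temperature, using identical vessels so that aeration is comparable.
6. Subtract the appropriate blank and convert fluorescence to yield with a GFP standard curve. If the best point is at an end of the series, extend the series in that direction.
7. If no point matches the positive control, titrate potassium glutamate next, since extract buffer often carries that salt too. Then check the pH and the plasmid concentration.
8. Confirm the best condition on another day and record it with the extract lot. If the larger volume gives no useful gain after tuning, return to the smaller one and save the extract.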